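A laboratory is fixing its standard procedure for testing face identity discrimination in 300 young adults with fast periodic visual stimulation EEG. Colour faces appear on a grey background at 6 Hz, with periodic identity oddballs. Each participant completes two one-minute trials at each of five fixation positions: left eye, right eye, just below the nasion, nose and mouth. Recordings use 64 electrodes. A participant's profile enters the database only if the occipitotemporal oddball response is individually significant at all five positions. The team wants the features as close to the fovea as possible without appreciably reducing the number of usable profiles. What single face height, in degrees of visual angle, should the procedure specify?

We can start with where the face lands on the retina. The eyes and mouth are separated by roughly a third of its height, so fixating the mouth puts the eyes about 4 degrees out on a 12 degree face, a little over 2 on a face of 6 to 7 degrees, and 1 on a 3 degree face. Geometry alone would have us go very small.

But the identity change then has to drive cortex. Shrinking the image moves its distinguishing details to finer spatial scales and stimulates less tissue, while each face lasts only about 167 milliseconds before the next masks it. A face we could easily recognise at leisure may therefore give a weaker oddball response. The background EEG does not shrink with it, and we have only two minutes per position to average.

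Then we reach the step where people are discarded. Each profile depends on its weakest position, perhaps the mouth or one eye, so a healthy group average gives little protection. For illustration, if the five tests were independent, a fall from 98 to 93 percent passing each would cut complete profiles from about 90 to 70 percent. Correlation between positions softens that, but we would still preferentially lose people with strong fixation preferences. That makes 3 degrees hard to defend, and even 5 gains us only about half a degree of eccentricity over 6 to 7.

Going larger has its own cost, since fixating one feature pushes the others outward. Electrode coverage is ample at any of these sizes, and the general 6 Hz response is separable by frequency, so neither changes our choice. Small fixation errors also matter less on a moderate face than on a tiny one.

We should specify a face height of 6.5 degrees. We can be fairly confident that much smaller faces would cost usable profiles, though the exact point where losses begin is a judgement.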